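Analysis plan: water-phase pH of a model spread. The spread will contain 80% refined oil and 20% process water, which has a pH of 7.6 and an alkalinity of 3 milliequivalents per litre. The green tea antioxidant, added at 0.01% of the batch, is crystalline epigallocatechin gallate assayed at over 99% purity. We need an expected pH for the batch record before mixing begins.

We will calculate the pH from the named compound. That approach can come out two or more units too high for commercial tea extracts, in which most of the powder is something other than catechins and may include stabilising acid. Our material is a single purified catechin, so there is no substantial remainder to account for.

Dividing the dose by the water fraction gives 0.5 g/L, or about 1.1 mmol/L. We will treat the catechin as a weak acid with a pKa near 8, so that its ionised fraction is 1/(1 + 10^(8 − pH)). Each proton released converts one bicarbonate ion to dissolved carbon dioxide. We will solve this balance together with pH = 6.35 + log(bicarbonate/dissolved carbon dioxide), starting from the water's measured pH and alkalinity.

The calculation gives a fall of a few tenths of a unit, and the batch record will list an expected pH of about 7.3. The routine reading of the separated water at room temperature will serve as confirmation.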